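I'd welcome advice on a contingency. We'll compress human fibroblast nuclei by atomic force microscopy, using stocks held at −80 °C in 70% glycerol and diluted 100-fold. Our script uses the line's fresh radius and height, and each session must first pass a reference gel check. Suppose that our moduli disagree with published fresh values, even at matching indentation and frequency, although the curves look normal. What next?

You could suspect the instrument, but the gel check covers that. I'd examine the constants you have carried over from untreated material. A sample can seem to behave normally after a treatment is removed and still be physically different, so every calculation using its old dimensions inherits an error.

Your nuclei may remain about a quarter less wide and a third less tall despite dilution. That happens in one human line, and why is unresolved. Your script would then fit the wrong geometry, while your benchmark would describe larger nuclei, which tend to read softer. You could end up rejecting a sound assay.

Next, measure each nucleus. Average its long and short optical axes, and get height from the contact positions on the nucleus and neighbouring glass. With R as half the width and h as height, use √(R(2R − h)) as the contact radius in an adhesive two-plate model. Even after refitting, compare thawed only with thawed, and run fresh nuclei to test agreement with the published values.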